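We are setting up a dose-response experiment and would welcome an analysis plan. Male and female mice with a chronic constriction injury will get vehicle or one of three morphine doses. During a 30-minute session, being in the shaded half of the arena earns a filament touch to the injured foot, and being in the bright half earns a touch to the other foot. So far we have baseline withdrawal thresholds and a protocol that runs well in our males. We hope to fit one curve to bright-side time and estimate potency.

Your whole curve depends on the zero-dose animals having some avoidance for morphine to remove. Settings that produce it in males may not produce it in females, even when overall bright-side time matches. A sex without avoidance could give a flat curve that resembles drug resistance, and in a balanced pooled analysis it would shrink the response by around half. Write this plan down beforehand.

1. Pilot both sexes, including sham and unstimulated controls. Female failure is thinly documented and unexplained, so find out whether it occurs in your hands. If it does, try stronger or more frequent touches, or prior training confined to each half. Such changes still need validation after nerve injury.

2. In the main experiment, divide each session into six five-minute intervals. Graph each animal's noncumulative bright-side percentage by sex and dose, and define its response as the last interval minus the first.

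3. Model the interval percentages using dose, sex, interval and their interactions, with a random effect for mouse. Different time courses by sex warn against a shared curve, but failing to detect a difference does not justify one.

4. Before fitting any potency curve, judge the vehicle group of each sex. Require an overall shade preference and a growing move into the bright half, using the average response, its confidence limits and the number of animals increasing.

5. For a sex that misses this requirement, present the observations, declare morphine's effect inconclusive and give no potency value. Share a curve only when both sexes qualify and behave alike.

6. In each qualifying sex, contrast every dose directly with vehicle, giving confidence limits, and fit the curve to the responses. Choose group sizes from the pilot's spread.

7. Record crossings, since morphine alters locomotion and crossings can track bright-side time. Repeat the thresholds after dosing, because they can reveal sensory relief even where avoidance never develops.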